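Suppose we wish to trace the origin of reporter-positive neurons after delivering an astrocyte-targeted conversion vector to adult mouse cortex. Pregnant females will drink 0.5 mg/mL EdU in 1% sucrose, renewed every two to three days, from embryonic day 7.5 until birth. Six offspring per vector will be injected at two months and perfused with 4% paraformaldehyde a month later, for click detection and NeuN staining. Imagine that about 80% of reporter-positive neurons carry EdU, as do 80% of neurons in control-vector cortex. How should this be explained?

The comparison depends on whether a neuron made from an astrocyte would carry a different EdU signal from an original neuron. Cortical astrocytes descend from radial glia that were dividing during your exposure, and some are generated before birth, so they could inherit label too.

Their later histories differ, however. Neurons stop dividing prenatally and keep their EdU, whereas the astrocyte lineage expands substantially after birth, when the supply has ended. Each division roughly halves the label, so three to five divisions would leave about an eighth to a thirtieth. Some astrocytes may remain detectable, usually with faint or patchy nuclei. For wholesale conversion to reproduce your result, though, about 80% of the targeted astrocytes would have to score positive, coincidentally matching the neurons. That is unlikely. Even if 30% stayed positive, a population that was half converted would be only about 55% labelled. Scoring Sox9-positive nuclei in control sections at the same threshold would establish the actual contrast.

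Prolonged EdU exposure can also harm developing cells, and uptake varies with drinking and neuronal birthdate. Both vector groups receive that exposure before injection, so these effects should largely cancel when littermates and the same cortical layers are compared. They offer no good reason for converted cells to match the neuronal labelling frequency. Likewise, the unlabelled 20% is no evidence of conversion, because ordinary neurons show the same shortfall.

The best explanation is that the reporter-positive neurons are predominantly pre-existing, prenatally born neurons that have come to express the vector's reporter. The likely cause is loss of astrocyte specificity, through promoter leak or an influence of the transgene on expression in neurons. A small converted minority remains possible, but these results give no evidence for substantial astrocyte-to-neuron conversion.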